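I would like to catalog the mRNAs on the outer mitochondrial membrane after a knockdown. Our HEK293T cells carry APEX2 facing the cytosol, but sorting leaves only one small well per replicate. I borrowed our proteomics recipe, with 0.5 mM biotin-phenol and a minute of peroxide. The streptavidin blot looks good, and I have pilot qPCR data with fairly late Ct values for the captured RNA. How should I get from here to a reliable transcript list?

The most useful change is to label with 5 mM biotin-aniline. Your borrowed dose was chosen for proteins and sacrifices RNA you cannot spare. Raising biotin-phenol to 5 mM would brighten the blot but also collect substantially more off-target RNA. Concentrated biotin-aniline stays specific and by itself barely affects viability.

1. Confirm enzyme localization. If you rebuild the construct, L242F offers roughly 1.5 to 2 times the RNA, but check for its slight cytoplasmic bias.
2. Incubate cells in medium containing 5 mM biotin-aniline for 30 minutes at 37°C.
3. Apply 1 mM hydrogen peroxide for 10 seconds. With L242F, this brief pulse costs little yield.
4. Quench three times with 10 mM ascorbate, 10 mM azide and 5 mM Trolox. The full reaction is toxic, so extract RNA at once. Treat with DNase and capture on streptavidin.
5. Pilot this alongside 0.5 mM biotin-aniline, measuring a known target and nuclear XIST by RT-qPCR. Percent recovery is 100 × k × 2^(Ct_input − Ct_enriched). With equal cDNA fractions assayed, k is the input mass reverse transcribed, divided by the pulldown mass, divided by the eluate fraction reverse transcribed. For 0.1 µg, 5 µg and half the eluate, k is 0.04.
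6. Keep 5 mM if target recovery rises and the target-to-XIST recovery ratio holds. This check matters because the direct dose evidence rests on L242F, and 5 mM is not a proven optimum.
7. Sequence your samples beside an identically labeled cytosolic APEX2 control. Your membrane faces the cytosol, so a no-peroxide comparison alone would admit bystander transcripts. Choose the enrichment cutoff by ROC analysis of known positives and negatives.
8. Verify new hits by single-molecule FISH before calling them localized.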